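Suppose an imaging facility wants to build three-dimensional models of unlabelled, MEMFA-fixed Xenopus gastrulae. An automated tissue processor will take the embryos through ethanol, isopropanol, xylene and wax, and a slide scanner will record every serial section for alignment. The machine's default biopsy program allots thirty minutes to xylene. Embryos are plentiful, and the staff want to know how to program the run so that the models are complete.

Each section supplies one plane of the model, so the number of gaps equals the number of sections lost. Losses depend on how the block cuts, and that depends partly on clearing. Biopsy programs keep xylene brief to avoid brittleness, whereas practical experience favours overnight clearing for early Xenopus embryos.

It follows that the xylene station is the setting to test. After the alcohols, program 12–16 hours in xylene and one hour in 65°C wax. Divide one dehydrated batch between this and thirty-minute clearing, keeping everything else the same. Count intact sections per embryo blind, and save the program that leaves fewer gaps.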